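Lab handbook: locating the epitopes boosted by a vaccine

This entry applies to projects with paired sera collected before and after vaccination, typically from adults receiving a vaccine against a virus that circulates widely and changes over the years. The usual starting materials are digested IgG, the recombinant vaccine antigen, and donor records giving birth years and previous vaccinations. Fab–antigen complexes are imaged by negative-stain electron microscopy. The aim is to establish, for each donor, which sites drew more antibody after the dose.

1. **Choose older antigens at the start.** Express trimeric ectodomains of the vaccine strain and of strains your donors probably met, including in childhood. Avidity lets a vaccine recall B cells whose Fabs bind it too weakly to be imaged. Those Fabs may be visible only on something resembling the priming strain, so the vaccine antigen alone can give an incomplete list.

2. **Pair both time points with every antigen, in separate tubes.** Strains cannot be told apart in stain. Never drop the pre-vaccination sample on an older antigen, because it tells you whether the binding was already there.

3. **Form and purify the complexes.** Use about 500 µg of Fab/Fc digest per 10 µg of antigen for 16–20 hours at room temperature. After size exclusion, stain at about 20 µg/mL with short, equal delays. Without rebinding, the surviving fraction is exp(−k_off × t), where k_off is the dissociation rate and t is the time since free Fab was removed. At 0.01 per second, virtually nothing lasts half an hour, however long you incubated.

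4. **Acquire 100,000–400,000 particles per complex.** Read occupancy from side views, and classify in three dimensions because neighboring epitopes overlap in projection.

5. **Compare dates within each antigen, then merge the gains.** A site counts if it appears or rises on any panel member. Do not equate counts with titers, since affinity contributes. When microscope access is tight, try the full panel on several donors and keep the antigens that contribute sites.

6. **Verify sites unique to an older antigen.** Run competition assays on the paired sera. If possible, isolate a matching monoclonal and compare its Fab kinetics on both antigens, since weak but measurable vaccine binding supports recall. Image it after one hour with a threefold molar excess of Fab, skipping the column so that free Fab remains available.

7. **Write "undetected" for missing sites.** Even a panel can overlook antibodies. This practice rests on little direct evidence, loss during purification has not been confirmed as the cause, and the miss rate within a subtype is unknown.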